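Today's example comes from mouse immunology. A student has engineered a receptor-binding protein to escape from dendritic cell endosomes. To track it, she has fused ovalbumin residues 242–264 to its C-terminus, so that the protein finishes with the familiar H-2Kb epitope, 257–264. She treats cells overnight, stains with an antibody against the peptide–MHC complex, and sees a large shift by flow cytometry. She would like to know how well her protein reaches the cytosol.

Peptide–MHC staining reports cytosolic delivery only if making the complex requires a step in the cytosol. Normally that step is the proteasome's cut at the epitope's C-terminus. By stopping at residue 264, our student has supplied that end ready made. Such an epitope can load surface MHC-I from the medium, despite its upstream flank and even with an uncleavable linker. Most of her shift could come from protein that never entered a cell.

Controls can reveal this, but to remove it she must rebuild. She keeps her 15 native upstream residues, since an epitope joined straight to a linker may go unpresented. Then she continues the ovalbumin sequence 13–16 residues past the epitope, to 277–280. Why so far? One extra residue can block surface loading, but tails shorter than seven tend to give no presentation, probably because the proteasome removes them poorly.

These lengths rest on one human HLA-A*02:01 system, and the mechanism is inferred, so she should screen tails of, say, 7, 10, 13 and 16. She incubates cells with each fusion at about 4 µM, for 3 hours at 4 °C and separately for 18 hours at 37 °C. Cold stops uptake, so she wants the brightest warm signal among the constructs that are negative in the cold.

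Finally, she verifies the route. An escape-deficient carrier with the same peptide should give background, as should her active fusion on H-2Kb cells lacking the receptor. Knocking out the peptide transporter TAP should cut presentation substantially. In a T cell assay at 0.2–1 µM, inhibiting the proteasome, ERAP1 or ER-to-Golgi transport should nearly abolish activation while sparing the response to pulsed minimal peptide. Partial inhibition suggests mixed routes. She should read interferon-gamma there, because drug toxicity confounds killing.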